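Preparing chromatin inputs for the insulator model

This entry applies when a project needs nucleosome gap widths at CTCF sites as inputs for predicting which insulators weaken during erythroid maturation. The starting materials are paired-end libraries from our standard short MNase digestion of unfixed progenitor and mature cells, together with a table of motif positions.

1. Measure gaps between flanking peaks using 162–188 bp fragments, excluding the 147 bp class. Occupied sites can release nearly nucleosome-sized DNA, so broader selections may fill the gap with CTCF itself.

2. Keep 122–137 bp as a separate input, because it follows the central particle.

3. Confirm both ranges on a length-versus-position plot at strongly bound motifs, because findings differ among laboratories.

4. Require CTCF ChIP at both stages and H3 ChIP from light and heavier digests before labelling sites bound, vacated or nucleosome-free, because fragile nucleosomes may contribute central fragments.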